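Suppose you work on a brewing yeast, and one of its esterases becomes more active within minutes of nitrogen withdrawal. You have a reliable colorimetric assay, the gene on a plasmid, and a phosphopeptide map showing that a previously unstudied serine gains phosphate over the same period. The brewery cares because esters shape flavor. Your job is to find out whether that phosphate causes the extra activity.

Most of you would substitute alanine and look for a lost response. But a broken enzyme loses its response too. You need a mutant that cannot be phosphorylated at the site and still works normally at rest.

Remember mammalian phospholipase D1. At its Ser-505, alanine reportedly wipes out basal activity, while the larger, polar, uncharged glutamine preserves it. S505Q is therefore the mutant to use there. The evidence is slim and the cause unknown, so your esterase needs its own test.

First, build both alanine and glutamine versions from the start.

Second, measure activity in well-fed cells carrying each mutant, wild type or empty vector, with expression matched. Call these M, W and V, and calculate (M − V)/(W − V). Subtracting V removes the yeast's own esterase activity, which could disguise a dead mutant. If that background dominates, remove or silence the native gene and use constructs that escape the silencing.

Third, and this matters most, choose by that fraction before you see any starvation data. Accept a value near one, judged against your replicates, and reject one near zero. Resemblance to serine does not decide it. If neither passes, these mutants cannot isolate the role of phosphorylation. The rule also does not apply if resting activity itself needs the phosphate, since any residue that blocks phosphorylation should then lower activity.

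Fourth, assay your chosen mutant and wild type with and without nitrogen, and report absolute activities as well as fold changes. A normal baseline with no rise supports the hypothesis, provided the kinase still switches on and the mutant's phosphorylation drops.

Finally, add two controls. A catalytically inactive esterase shows what total loss of function does to downstream readouts such as ester levels, and your mutant should instead resemble wild type at rest. A glutamate version may mimic the phosphate and raise activity without starvation.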